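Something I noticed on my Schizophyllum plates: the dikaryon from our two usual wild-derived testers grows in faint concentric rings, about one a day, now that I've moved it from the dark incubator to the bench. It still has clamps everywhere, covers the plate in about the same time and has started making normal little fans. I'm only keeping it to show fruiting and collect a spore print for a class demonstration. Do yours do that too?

Daily rings are normal for Schizophyllum on a bench, and nothing is wrong with your culture. The cycle of light and dark, helped by changes in room temperature, alters branching and aerial growth at the margin, leaving about one band a day. Clamps, an unchanged growth rate and normal fans all indicate a healthy dikaryon. Leave it where it is, since light promotes fruiting.

For the demonstration, a few things help:

- Keep it at about 20 to 25°C, out of direct sun, and unsealed or closed with breathable tape, because accumulated carbon dioxide suppresses fruiting.
- Once the split gills are open, stick a fan inside a Petri dish lid with petroleum jelly, gills down, and leave it covered overnight above black paper, foil or a slide. The print is white, so it barely shows on white paper.
- Include a scrap of damp tissue, as the gills curl shut when dry. Dried fans usually revive and shed again after wetting, so you can save a few as backups.
- Make the print a day or two ahead and keep the dishes closed in class, since inhaled spores can occasionally cause allergy or infection.

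If you have time, grow a subculture wrapped in foil beside an uncovered one, so the students can see what light does to both banding and fruiting.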